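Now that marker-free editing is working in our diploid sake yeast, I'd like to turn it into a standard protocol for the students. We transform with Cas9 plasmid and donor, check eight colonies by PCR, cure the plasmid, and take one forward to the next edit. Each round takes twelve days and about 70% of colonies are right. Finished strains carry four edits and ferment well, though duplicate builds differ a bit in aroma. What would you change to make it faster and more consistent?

I'd make two edits per round and carry two independent lineages throughout. Put both guides on one plasmid and use about 1 µg of each donor, with the target sites destroyed by the edits. Expect half or fewer to carry both, so screen 16 to 24 colonies. Keep targets on the same chromosome in separate rounds, and return to single edits for stubborn pairs.

Alternate plasmid markers, such as nourseothricin and hygromycin, so the old plasmid is lost while you select the next. Confirm loss of both at the end. That should bring 48 days down to about three weeks.

The aroma differences may be fermentation noise, so first ferment your existing duplicates in triplicate, with matched pitch and temperature, alongside the parent. If they persist, suspect loss of heterozygosity, then aneuploidy. Cutting and transformation can cause both, your PCR misses them, and picking one colony locks them in.

Sequence the parent once, then check a heterozygous SNP on each side of every cut, where available, including one towards the telomere. Reject clones that lose either allele or fail to grow on glycerol. Sequence finished strains at about 50-fold coverage, comparing allele ratios as well as depth with the parent along every chromosome. Accept an aroma effect only when independent builds agree and retain the parent's heterozygosity, since the same cut can cause the same loss in both.

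Freeze every intermediate, so a bad clone costs a student only one round.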